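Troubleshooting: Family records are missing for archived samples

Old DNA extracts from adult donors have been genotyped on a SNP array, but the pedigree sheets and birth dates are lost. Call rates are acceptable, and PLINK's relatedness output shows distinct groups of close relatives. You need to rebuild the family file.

Confirm each first-degree pair by position along the genome before entering it. Miscalled genotypes can inflate Z0, PLINK's estimate of the unshared fraction, pushing parent and child toward siblings however many markers you have. Call shared segments, and plot opposite homozygotes in windows along every autosome. Parent and child share essentially everywhere, with only scattered opposite homozygotes. In siblings these concentrate in long unshared blocks totalling about a quarter of the genome. Follow the two checks when they concur, and otherwise leave the relationship type unassigned.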